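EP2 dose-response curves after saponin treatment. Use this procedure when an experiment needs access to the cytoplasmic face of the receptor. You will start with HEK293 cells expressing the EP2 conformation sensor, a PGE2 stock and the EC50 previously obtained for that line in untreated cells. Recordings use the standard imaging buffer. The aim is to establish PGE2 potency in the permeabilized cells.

1. Extend the dilutions to 1,000 times the intact-cell EC50, solubility allowing, with eight half-log points starting at 0.3 times. Opening cells often lowers prostanoid receptor affinity itself, so the familiar range can miss the plateau despite matching buffers and an unamplified signal. Budget for a five- to tenfold rise in EC50 with saponin, or 10- to 30-fold if you switch to fragments.
2. Refine the range on a spare coverslip. Apply A, ten times the intact EC50, followed by saturating PGE2. With f as the fraction of maximum reached at A, recentre on A(1 − f)/f, which assumes unit slope.
3. Measure untreated cells that day. Not every laboratory sees the loss, and this control shows whether you do.
4. Look at raw signals and establish saturation before scaling to 100%, because scaling disguises weak or unfinished curves.
5. Compare exponential washout rates if the EC50 has risen, since faster decay supports reduced affinity. Log the preparation beside every value so that nobody reuses it for another.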